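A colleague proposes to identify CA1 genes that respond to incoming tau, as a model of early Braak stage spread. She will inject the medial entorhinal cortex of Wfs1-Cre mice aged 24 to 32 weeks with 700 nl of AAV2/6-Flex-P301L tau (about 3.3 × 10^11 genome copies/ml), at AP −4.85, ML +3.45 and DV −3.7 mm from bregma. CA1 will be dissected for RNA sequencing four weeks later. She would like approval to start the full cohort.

The gene list will depend on where the tau goes, and the proposed depth sends it to the dentate gyrus, with weaker labeling of CA1. Using Wfs1-Cre does not override this. She should raise the injection to DV −3.3, which labels CA1 strongly while largely sparing the dentate.

She should first inject a few mice at each depth, including a reporter, and examine HT7, Wfs1 and reelin staining after four weeks. Because Cre is also present in CA1 pyramidal cells, she needs human MAPT in situ hybridization too. An obvious signal at the injection site, and message in only around 5% of tau-positive CA1 cells, would support transfer as the main source.

Why should a deeper injection reach the dentate? The cause is unknown. Ventral Wfs1 neurons might include reelin-positive cells that project there, but that idea has not been tested. Wfs1-negative stellate cells could instead be expressing the tau, perhaps through ectopic Cre. Either explanation leads to the same choice.

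Approve the pilot now, and release the sequencing cohort at −3.3 once it shows CA1 tau, little dentate tau and few mRNA-positive CA1 cells.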